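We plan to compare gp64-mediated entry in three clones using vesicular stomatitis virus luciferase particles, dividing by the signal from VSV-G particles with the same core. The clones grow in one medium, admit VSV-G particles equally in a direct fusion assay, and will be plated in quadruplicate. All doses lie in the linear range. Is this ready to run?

Yes, after one question: could your divisor vary for a reason unrelated to what it should correct? Any such variation would appear, inverted, in the result.

For that to happen here, VSV-G entry would have to differ between clones. In broad panels it apparently can, since some lines resist VSV-G while readily admitting other glycoproteins. Dropping those lines loses positives, and dividing inflates their scores.

Your fusion assay, however, establishes equal entry independently of the reporter. The remaining VSV-G differences reflect how well each clone expresses the core, which is what you want to remove, and both signals scale proportionally. Subtract background, divide gp64 by VSV-G, and compare the clones as planned.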